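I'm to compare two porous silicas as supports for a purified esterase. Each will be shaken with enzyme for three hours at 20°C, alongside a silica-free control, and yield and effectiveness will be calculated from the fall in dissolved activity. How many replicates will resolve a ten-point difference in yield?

An entire loss is being credited to one process. If a second contributes, the estimate runs high however often I repeat it. Cysteine assays suffer similarly when a capping reagent counts both free cysteine and cysteine it pulls from a complex.

My second contributor could be inactivation, which would make the harsher silica seem the better binder.

Cellulose carriers can inactivate unbound glycosyltransferases despite stable carrier-free controls, roughly doubling apparent yield and halving apparent effectiveness. For silica that's only a suspicion, so I'll pilot both supports, measuring protein and activity before loading and in supernatant plus rinses. Falling units per milligram would reveal it. Either way, I'll take yield from protein depletion, and effectiveness as carrier activity over the bound protein's original activity. The scatter in those protein yields will set my replicate number.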